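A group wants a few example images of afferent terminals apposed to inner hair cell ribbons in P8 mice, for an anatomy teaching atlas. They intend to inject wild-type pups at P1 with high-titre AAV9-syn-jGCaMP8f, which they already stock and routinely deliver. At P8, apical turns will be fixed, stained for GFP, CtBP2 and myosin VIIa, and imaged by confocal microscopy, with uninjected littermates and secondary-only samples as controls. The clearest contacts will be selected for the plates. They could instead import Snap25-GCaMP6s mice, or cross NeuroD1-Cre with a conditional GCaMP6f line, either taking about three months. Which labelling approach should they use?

A few selected images require only a few well-labelled terminals. Patchy transduction and variation between pups would undermine a count of synapses, but here sparse labelling may help by separating a bouton from its neighbours.

Is a week long enough for expression? High-titre AAV9 with a synapsin promoter can reasonably be expected to label neonatal neurons in that time, and the group already delivers it routinely. The dimness of resting or fixed jGCaMP8f matters little because the GFP antibody supplies the signal. Indicator kinetics are irrelevant in fixed tissue, and any terminals visibly swollen by injection or overexpression would be passed over during selection.

How could a plate still be wrong with both controls clean? The likeliest way is a truly labelled terminal of the wrong kind. Synapsin drives expression in neurons generally, and at P8 olivocochlear efferents contact inner hair cells directly. GFP beside a hair cell would therefore be insufficient to identify an afferent.

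However, the plates are to show terminals apposed to ribbons, and the planned stains already supply that distinction. Myosin VIIa outlines the hair cell, CtBP2 marks the ribbon within it, and the terminal directly facing that ribbon is the afferent. Nuclear CtBP2 is easily told from synaptic puncta. An efferent may lie close by, but a crowded contact whose partner is ambiguous in the confocal stack would not be among the clearest examples. Choosing the best is legitimate for an atlas that makes no claim about frequency.

Would three months buy anything useful? Snap25-driven expression is also broadly neuronal, so it would not remove the efferent question. The NeuroD1 cross could favour afferents and label them more evenly, but completeness is unnecessary, and densely filled neighbours can make individual endings harder to see. Even a disappointing injected litter would cost only a small fraction of that wait.

The group should use the AAV9-syn-jGCaMP8f they have in stock, with the staining and controls as planned.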